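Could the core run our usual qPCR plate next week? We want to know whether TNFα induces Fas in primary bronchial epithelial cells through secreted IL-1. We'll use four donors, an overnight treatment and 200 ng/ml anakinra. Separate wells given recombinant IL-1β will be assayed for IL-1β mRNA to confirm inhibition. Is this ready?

Your proof of inhibition comes from a different readout than your answer does. Any readout near its ceiling responds weakly to even large cuts in input. In ion channel work, tenfold less active reagent can slow a pore's chemical modification only about twofold, probably because another step limits the rate.

Fas may be similarly pinned by leftover IL-1 signaling, falsely suggesting independence. In your cells that is only a suspicion. In renal tubular cells, however, Fas saturates at far less ligand than IL-1β mRNA does, and can stay fully induced while anakinra cuts that marker tenfold.

Before booking, please send an IL-1β dilution series for both transcripts. Then titrate anakinra against a dose that fully induces Fas and covers likely secretion. Book the plate once a nontoxic concentration holds Fas itself near baseline.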